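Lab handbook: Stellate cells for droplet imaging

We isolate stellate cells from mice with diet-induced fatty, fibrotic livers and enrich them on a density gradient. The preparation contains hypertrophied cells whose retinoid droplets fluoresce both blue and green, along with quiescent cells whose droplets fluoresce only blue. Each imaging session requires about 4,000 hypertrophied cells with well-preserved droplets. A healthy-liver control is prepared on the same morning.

1. Run a 100 µm nozzle at about 25 psi, excluding debris and doublets so that events represent single cells.
2. Display green fluorescence logarithmically and side scatter linearly, because logarithmic scatter compresses the bands. Prefer 561 nm scatter, which avoids droplet fluorescence excited at 488 nm.
3. Set the green floor above control cells and the dim population, which lacks visibly fluorescent droplets.
4. Test-sort medium and high scatter bands, then score 100–200 cells from each by phase contrast and fluorescence. Intact cells glow only in distinct droplets. Opaque cells glow throughout, so they pass a fluorescence purity check.
5. **Cap side scatter where opaque cells begin to dominate, and collect the medium band.** The most granular events look attractive but mostly emerge opaque. Confirm this boundary yourself, since it rests on limited evidence and preparations vary widely.
6. Sort at least 4,000/(intact fraction × measured recovery) events, because only about half will be intact.
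7. Image visibly intact cells that day, as the opaque fraction rises in culture.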